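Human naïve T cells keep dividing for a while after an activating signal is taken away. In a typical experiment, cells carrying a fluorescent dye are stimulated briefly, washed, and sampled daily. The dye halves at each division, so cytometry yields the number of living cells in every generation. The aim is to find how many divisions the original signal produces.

Most people would first block IL-2 and supply no cytokines, since secreted IL-2 varies with donor and density. Working through the counts shows why that is insufficient.

After i divisions, one starting cell has become 2^i cells. A live count N_i thus corresponds to a cohort of C_i = N_i/2^i starting cells. Summing gives ΣC_i, which tracks survival, and averaging gives the mean division number, Σ(i × C_i)/ΣC_i. Its maximum measures the burst. That maximum comes late, when deprived cultures have too few survivors for a dependable ratio.

The medium must therefore maintain ΣC_i without moving cells into higher generations. After 42 hours of activation, remove the stimulus, wash twice, count a baseline, and combine 5 µg/mL MQ1-17H12 anti-IL-2, 1 µg/mL basiliximab to block CD25, and 31.6 U/mL IL-2. Count daily for four days. Despite being roughly triple what the antibodies neutralize, this dose improves survival and leaves division essentially unchanged.

The mechanism is unproven, and the recipe comes from a single laboratory. Run antibodies-only wells alongside, and lower the dose if supplemented cells divide further while both cultures are still measurable.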